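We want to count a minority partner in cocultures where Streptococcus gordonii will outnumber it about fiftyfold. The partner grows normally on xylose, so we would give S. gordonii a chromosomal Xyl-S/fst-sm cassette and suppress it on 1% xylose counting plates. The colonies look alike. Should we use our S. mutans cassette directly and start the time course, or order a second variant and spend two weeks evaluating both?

Your measurement would depend on a growth block whose strength is known only in another species. Such blocks are compromises, mild enough to carry and severe enough to work on demand, and a compromise reached in one organism can collapse in its close relative.

Every S. gordonii cell that escaped would be scored as the partner. With thousandfold suppression, that adds about 5% to your count. With none, you would overestimate the partner about fiftyfold, and might report that it thrives in coculture.

Spend the two weeks. One amino acid in the repressor can take you from the first situation to the second: XylR(A7T) suppresses S. gordonii about a thousandfold, while XylR(A7S) leaves it virtually untouched. Your S. mutans experience cannot distinguish them, as both are excellent there. The difference remains unexplained, and the S. gordonii estimate comes from a single strain.

Sequence your cassette and order whichever allele you lack. Put both at the intended site in your coculture strain, then plate pure cultures of several clones on the counting medium with and without xylose. Choose one with normal uninduced growth and at least 1,000-fold suppression. If neither variant qualifies, try another locus before starting the time course.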